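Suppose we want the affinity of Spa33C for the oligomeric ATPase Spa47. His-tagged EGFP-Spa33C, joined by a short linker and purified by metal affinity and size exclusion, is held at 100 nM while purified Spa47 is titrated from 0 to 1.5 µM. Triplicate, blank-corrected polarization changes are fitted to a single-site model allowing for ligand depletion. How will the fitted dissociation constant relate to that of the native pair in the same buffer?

I am comparing a fusion with native Spa33C, and blank subtraction cannot cancel anything the tag contributes to binding. Could Spa47 bind EGFP itself? To distort this curve it would need an affinity of a few micromolar or tighter, which is unlikely for an unrelated, normally inert protein. Titrating His-EGFP alone would check that. Obstruction by the closely attached tag is more plausible and would weaken binding, but nothing given places it at the interface.

Next I consider the signal. EGFP tumbles slowly relative to its roughly 3 ns lifetime, so the free fusion is already highly polarized. I estimate a change of a few tens of millipolarization units at most. That is measurable at 100 nM, and the short linker helps transmit it. A small amplitude costs precision without shifting the midpoint, while matched blanks remove Spa47 scatter and the fit handles depletion.

I therefore expect the fitted constant to approximate the native one, roughly within a few-fold, provided Spa47 is counted as binding sites and the curve approaches a plateau. That requires a constant of a few hundred nanomolar or less, and much weaker binding would yield only a lower bound. Competition with untagged Spa33C would confirm the agreement.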